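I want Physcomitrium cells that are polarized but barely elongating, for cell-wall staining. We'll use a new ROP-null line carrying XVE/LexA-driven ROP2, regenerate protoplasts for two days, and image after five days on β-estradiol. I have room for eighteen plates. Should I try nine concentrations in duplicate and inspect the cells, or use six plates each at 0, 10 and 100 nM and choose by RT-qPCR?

You are hunting for an intermediate state whose position on the input scale is unknown. Such a state may occupy a very short interval, and replicating measurements on either side will never reveal it.

Here, 10 and 100 nM could both give elongated filaments, leaving you to conclude that polarity never returns without growth. ROP2 rescue can run its whole course below 1 nM, for unknown reasons, with twofold changes producing different developmental states.

So take the nine concentrations: 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM. Look for your cells first around 0.02 nM, since tip growth can begin by 0.2 nM, although your insertion needs its own calibration. Some lines require far more inducer, so read the top plate before deciding that rescue has stalled or failed. If it adds expression or rescue, explore the interval from 1 nM to 1 µM.

Choose the staining dose under the microscope. Low-dose transcripts may be too near the detection limit to rank, and even maximal expression may fall short of all the native ROPs combined.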